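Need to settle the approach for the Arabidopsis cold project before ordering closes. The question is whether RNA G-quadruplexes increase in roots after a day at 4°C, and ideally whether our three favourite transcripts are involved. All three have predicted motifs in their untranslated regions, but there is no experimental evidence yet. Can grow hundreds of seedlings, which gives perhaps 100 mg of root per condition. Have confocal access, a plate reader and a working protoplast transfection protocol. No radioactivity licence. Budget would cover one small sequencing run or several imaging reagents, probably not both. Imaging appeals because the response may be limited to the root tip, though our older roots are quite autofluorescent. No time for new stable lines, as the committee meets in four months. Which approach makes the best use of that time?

I'd spend the money on BG4 immunostaining of fixed root tips, with inexpensive protoplast reporters for your three transcripts. Imaging answers your main question and preserves a local response that bulk sequencing would dilute.

- Order BG4, its matching tag antibody, a far-red secondary, RNase A, DNase I, cloning primers and dual-luciferase reagents.
- Use five-day-old seedlings to limit autofluorescence. Compare 24 hours at 4°C and 22°C under matched lighting, with 10 to 15 roots in each of three independent batches.
- Fix in 4% formaldehyde for an hour, starting at the growth temperature, then digest the walls and permeabilise. Include a warm-grown sample fixed cold, since chilling during fixation could itself promote folding.
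- Measure cytoplasmic signal by root zone, with RNase, DNase and no-primary controls.
- Meanwhile, clone each UTR and a motif-disrupting mutant into luciferase reporters. Compare their ratio at each temperature, measuring mRNA too. A cold-specific difference implicates the motif, though it doesn't prove folding in roots.

Allow a month for piloting, two for replicates and one for analysis. If antibody penetration is poor, use root-tip squashes.

If the committee cares most about the three transcripts, choose in vivo NAI probing with targeted sequencing of reverse-transcription stops instead, including potassium and lithium refolded controls. It needs no radioactivity and 100 mg should suffice, but it is riskier to establish in four months.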